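How far can a number travel from the experiment that produced it? Microbiologists often convert antifungal peptide doses from dilute buffer to growth medium with one multiplier. Yet some peptides barely weaken in medium, so a supposedly gentle dose stops the yeast growing. Salt tolerance, cell numbers and exposure time are probably responsible. The multiplier carries the traits of the cases that suggested it.

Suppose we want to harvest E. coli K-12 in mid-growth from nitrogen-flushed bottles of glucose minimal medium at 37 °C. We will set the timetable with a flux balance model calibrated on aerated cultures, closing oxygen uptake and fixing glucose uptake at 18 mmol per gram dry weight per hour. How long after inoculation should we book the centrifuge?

This timetable also rests on a number from elsewhere, and such numbers pull predictions toward their origin. The counterpart of the multiplier is ATP maintenance, a fitted charge that absorbs whatever energy the model cannot account for. Aerobic fits inflate it, probably in part by overrating respiration. Applied to fermentation, it can make growth look a third to a half too slow, so we could arrive after the glucose has gone.

Replace the maintenance terms before booking. Their total is about 70 mmol ATP/gDW/h in fast aerobic growth, but only about 20 anaerobically, where it hardly changes with growth rate. Fit both terms to anaerobic measurements at several growth rates. Failing that, set the growth-associated cost near zero and the non-growth-associated cost near 20, and vary both to get a harvest window. Laboratories differ on this effect, so check the window against one pilot growth curve.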